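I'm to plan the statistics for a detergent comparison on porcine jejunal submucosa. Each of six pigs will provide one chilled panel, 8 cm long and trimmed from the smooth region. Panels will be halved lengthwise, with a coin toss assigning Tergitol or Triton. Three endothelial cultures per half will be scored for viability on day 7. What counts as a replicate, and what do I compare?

Variation between animals is the obvious concern, but every pig receives both detergents. I pause longer over the treatments occupying different sides, since unlike starting populations can manufacture an effect. In ancient dental plaque, a shifting mixture of two bacterial species can pass for evolution in one.

That requires two populations to be present. Across a whole jejunal sheet they are: a lengthwise cut can part smooth from wrinkled tissue, and a viability gap of about 40 points can flip the ranking despite matching DNA, collagen and histology. These panels, however, come entirely from the smooth region, so the comparison is already within one material.

I'll keep the ordinary paired analysis. I'll average each half's three cultures, subtract Triton from Tergitol for each pig, and report the mean of those six differences, with its confidence interval, as the result for smooth tissue.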